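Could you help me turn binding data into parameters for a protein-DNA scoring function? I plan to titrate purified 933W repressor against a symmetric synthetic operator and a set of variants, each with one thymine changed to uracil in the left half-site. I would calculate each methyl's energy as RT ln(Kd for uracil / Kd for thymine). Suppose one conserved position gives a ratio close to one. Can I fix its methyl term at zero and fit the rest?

Your formula gives the net energy difference between two complexes, but your parameter treats them as alike apart from one methyl. At one position in this repressor's operator, they are not alike. Uracil leaves Kd almost intact, yet its half-site becomes extremely sensitive to DNase I once protein binds. With cytosine at that position, the methyl is worth a factor of about five or more in affinity.

Make C:G and 5-methyl-C:G versions of your position and titrate them in the same session. Calculate RT ln(Kd for cytosine / Kd for methylcytosine). A clearly positive value reveals methyl sensitivity. Keep it as a separate quantity, because the methyl might be offsetting a penalty of C:G while contributing little in T:A.

You can look for an altered complex by footprinting the thymine, uracil and methylcytosine duplexes, each labeled at one end of one strand, without repressor and at saturation. Check that the right half-site is protected, then look for differences that require protein.

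For this fit, leave the native methyl term unassigned and use the uracil ratio only as a net affinity change.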